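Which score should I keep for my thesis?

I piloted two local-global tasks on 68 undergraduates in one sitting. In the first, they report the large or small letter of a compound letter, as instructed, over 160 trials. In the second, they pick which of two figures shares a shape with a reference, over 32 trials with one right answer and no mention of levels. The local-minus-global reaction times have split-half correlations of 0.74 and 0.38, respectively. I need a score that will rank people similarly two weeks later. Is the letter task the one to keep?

Best answer: I would keep the matching task. Your split-halves may well put the two in the reverse of their retest order.

Correct each split-half h with 2h/(1+h). Then retest r ≈ stability × √(reliability₁ × reliability₂), where stability is how well error-free scores correlate between visits. Picking the larger split-half assumes that both tasks are about equally stable.

Instructed-level bias, however, has a stability of only about 0.3-0.5, probably because passing states affect both halves of a sitting. Although your letter score corrects to 0.85, expect a retest of 0.3-0.4. Undirected matching appears far steadier and can reach 0.6-0.7, even when scored by reaction time.

Your matching score corrects to 0.55, but don't treat that as an upper limit. Each half has at most eight trials per median, and with 68 people the plausible range runs from roughly 0.3 to above 0.7.

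Evidence for the matching forecast is thin, so bring your students back and bootstrap both correlations by resampling participants. If retest equals or exceeds the low split-half, add matching trials.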